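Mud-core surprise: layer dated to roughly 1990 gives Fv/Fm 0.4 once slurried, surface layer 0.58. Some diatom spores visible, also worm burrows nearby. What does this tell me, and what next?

You may have living algae in that layer, but Fv/Fm alone doesn't establish active photosynthesis, and they needn't date from 1990. Burrowing or coring could have carried young cells down. Diatom spores can survive for decades, although dormant ones usually give a weak signal.

1. Check the raw fluorescence against a filtered slurry blank and killed sediment, since ratios from tiny signals are unreliable. Run rapid light curves on both layers too, as Fv/Fm can persist in darkness without measurable electron transport. A flat curve could still mean dormancy.
2. Resample the core's centre under dim light, comparing burrow linings with undisturbed mud. Activity confined to burrows or edges suggests recent cells.
3. Look for mixing in X-radiographs and the lead-210 profile.
4. Incubate serial dilutions in f/2 with silicate (WC if freshwater) at site temperature for a month, isolating single spores to confirm germination.

Keep the remainder cold, dark and sealed. For convincingly old cells, use a laminated, unburrowed core.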